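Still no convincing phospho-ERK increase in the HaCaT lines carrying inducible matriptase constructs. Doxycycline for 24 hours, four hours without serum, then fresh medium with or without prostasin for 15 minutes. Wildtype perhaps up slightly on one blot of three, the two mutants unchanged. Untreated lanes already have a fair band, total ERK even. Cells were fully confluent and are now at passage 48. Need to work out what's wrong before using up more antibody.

My best bet is that basal ERK activity is hiding a small response, since four hours is a short starvation for HaCaTs and fresh medium itself stimulates ERK. In order of likelihood:

1. The background is too high. I'll starve overnight with doxycycline present, use cells at 70 to 80% confluence, and spike prostasin or vehicle into the existing medium.
2. Induction has faded by passage 48. I'll check matriptase with and without doxycycline, and thaw an early vial now.
3. The stimulus is weak or mistimed. PAR-2 signaling to ERK can peak by five minutes, so I'll sample earlier and check the prostasin on a fluorogenic substrate.

One wildtype blot should separate these: untouched, medium change, vehicle, prostasin for 5 and 15 minutes, uninduced plus prostasin, and five minutes of PAR-2 agonist peptide (100 µM) or EGF (10 ng/ml). If EGF fails, I'll check phosphatase inhibitors and detection. If only EGF works, PAR-2 responsiveness is the problem. If both work, that leaves the protease step, where endogenous matriptase and HAI-1 could mask my construct, and I'd fall back on a HEK293 reporter assay.

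The mutants can wait until wildtype works, since flat may be their correct result. If either is an activation-site mutant, I'll retest it with coexpressed full-length prostasin before calling it inactive, because uncleaved matriptase probably needs its partner anchored in the membrane. Diluted primary in BSA with azide should last several blots at 4°C.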